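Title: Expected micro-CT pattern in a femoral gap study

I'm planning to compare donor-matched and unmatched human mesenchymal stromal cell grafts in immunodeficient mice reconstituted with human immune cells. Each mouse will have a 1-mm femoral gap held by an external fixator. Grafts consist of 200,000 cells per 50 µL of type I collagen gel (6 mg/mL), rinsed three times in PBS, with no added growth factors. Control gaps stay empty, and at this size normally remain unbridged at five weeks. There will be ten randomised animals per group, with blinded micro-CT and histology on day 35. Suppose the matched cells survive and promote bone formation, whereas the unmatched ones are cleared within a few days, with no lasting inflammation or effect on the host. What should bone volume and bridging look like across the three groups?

The measured mineral begins with cells reaching the gap. A 1-mm mouse femoral defect holds roughly 1–3 µL, so it accommodates only around 4,000–12,000 cells at the stated density, unless the gel is compacted. Excess gel is trimmed away or lies outside, and rinsing removes few embedded cells. This limits the dose equally in both graft groups, and the matched cells are assumed to be effective. The analysis volume should nevertheless separate bone within the gap from bone around it.

Once unmatched cells are cleared, collagen remains, which the empty controls never receive. Could it heal the gap itself? It would have to recruit enough host bone formation to cross a normally unbridged defect in five weeks. A soft gel without growth factors is weakly osteoconductive and gradually resorbed, so a small change at the cut ends is much likelier. Unmineralised gel also falls below the micro-CT bone threshold. A gel-only group would quantify its contribution, but the matched versus unmatched comparison already holds the carrier constant.

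Bone volume should therefore be highest with matched cells, with the unmatched group close to the empty controls. Bridging should be most advanced with matched grafts, although complete union is not guaranteed. Unmatched and empty gaps should mostly remain open, with fibrous tissue centrally and a little bone at the ends.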